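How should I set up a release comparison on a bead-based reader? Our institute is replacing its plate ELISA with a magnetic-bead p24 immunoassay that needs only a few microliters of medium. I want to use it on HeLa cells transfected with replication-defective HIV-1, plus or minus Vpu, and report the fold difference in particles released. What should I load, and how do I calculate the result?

Load three samples per culture: input, pellet and remainder. Bead immunoassays detect free p24 as well as particles, so medium alone gives only a fold change in supernatant antigen, which isn't even a lower bound for particles. By ELISA, this comparison gives about 5–8-fold in medium and can give about 20-fold in pellets. Results differ between labs, so check it on your reader.

Clear the medium at 800 g for 8 minutes and keep some as input. Spin equal volumes at 23,000 g for three hours, then read all three samples in one run in matched buffer. Convert to amounts and make sure that pellet plus remainder equals input. If not, fix recovery or interference first, because losing some of the small pellet exaggerates restriction.

Work out f = pellet / input for each culture. Taking ratios as plus Vpu over minus Vpu, pellet ratio = medium ratio × f(plus) / f(minus). Measure cell-associated p24 as well to compare total production. If the two ratios disagree, publish both with recovery.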